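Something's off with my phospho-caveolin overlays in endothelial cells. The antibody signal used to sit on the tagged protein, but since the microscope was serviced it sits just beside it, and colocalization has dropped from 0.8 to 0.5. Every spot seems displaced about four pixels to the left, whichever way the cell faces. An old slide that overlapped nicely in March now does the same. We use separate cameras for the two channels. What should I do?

Your two cameras were almost certainly knocked out of register during the service, since even the March slide shows the same fixed shift.

1. Image 100 to 200 nm multicolour beads in both channels with your usual objective and settings. Check the centre, corners and focus for rotation or axial offset too.
2. Ask the facility or engineer to realign the cameras, then recheck with beads.
3. Rescue images taken since the service by applying the bead-derived correction in Fiji, cropping the edges and recalculating colocalization. Keep the originals, and don't align by maximizing your own signals' overlap, which biases the result.

The March slide should return to its old value. Until the cameras are fixed, take beads each session or acquire both channels sequentially on one camera.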